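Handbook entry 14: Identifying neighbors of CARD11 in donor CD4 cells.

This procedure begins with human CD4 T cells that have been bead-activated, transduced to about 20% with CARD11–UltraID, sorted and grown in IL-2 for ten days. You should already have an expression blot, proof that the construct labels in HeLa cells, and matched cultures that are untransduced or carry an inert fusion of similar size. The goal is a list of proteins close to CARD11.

1. Grow the cells in complete, biotin-containing medium throughout. Depleting biotin to lower background can provoke stress and inflammatory responses.
2. **Label with 500 µM biotin for 16 hours at 37°C by default.** The HeLa recipe of 50 µM for 10 minutes may yield nothing detectable in donor cells, even with good expression.
3. Dose from an aqueous stock, because 50 mM biotin in DMSO would bring the culture to 1% solvent.
4. Before the first large preparation, test 0, 50 and 500 µM added biotin for 2 and 16 hours on all three cultures. The default has not been established across baits.
5. Adopt the mildest condition giving clear biotin-dependent signal and a pattern distinct from the inert fusion, since extra time may add background.
6. Measure viability, CD69 and cytokines to make sure labeling has not altered the cells.
7. Rinse repeatedly before lysis so that free biotin cannot block capture.
8. Repeat the screen and look for established CARD11 partners, because hit lists can vary considerably between runs.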